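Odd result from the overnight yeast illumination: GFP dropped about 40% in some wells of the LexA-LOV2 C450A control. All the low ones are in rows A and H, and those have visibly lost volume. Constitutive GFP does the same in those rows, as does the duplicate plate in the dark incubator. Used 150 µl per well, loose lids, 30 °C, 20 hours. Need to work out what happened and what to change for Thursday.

This is evaporation from the edge wells. Rows A and H lost volume, and the same drop appears with constitutive GFP and in the dark, so neither your construct nor the light is responsible. Drying concentrates the medium and changes the liquid depth, which can affect both the yeast and the reading.

For Thursday, I would make these changes:

1. Use only the inner 60 wells, B2 to G11, and fill the whole perimeter with 200 µl of sterile water. Columns 1 and 12 are vulnerable too, even if they looked fine this time.
2. Humidify both incubators with a tray of water, or put each plate in a clear, vented box with wet paper towels. Keep them away from the fan.
3. Secure the lids with microporous tape around the rim, avoiding an airtight seal because GFP needs oxygen to mature. If you add a box, measure the light intensity through it.
4. Keep 150 µl, 30 °C and 20 hours so that the runs remain comparable. Scatter replicates across rows and columns, with the same layout for light and dark plates.
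5. Resuspend the cells, read OD600 alongside GFP, and subtract medium blanks before calculating GFP per OD. Dilute a sample if needed, as overnight yeast can exceed the reader's linear range.

If you have a spare night, run constitutive GFP in all 60 inner wells under the new conditions. Rows B and G should match the centre within normal replicate scatter. Weighing the plate before and after is also useful, and a loss below about 5% of the liquid is reassuring. If the gradient persists, switch to an optically clear, gas-permeable seal on both plates.

The interior wells from this run should still be usable if their volumes and constitutive GFP are even. Exclude rows A and H entirely, including wells that look normal, and don't try to correct them by volume, since their growth may have changed too.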